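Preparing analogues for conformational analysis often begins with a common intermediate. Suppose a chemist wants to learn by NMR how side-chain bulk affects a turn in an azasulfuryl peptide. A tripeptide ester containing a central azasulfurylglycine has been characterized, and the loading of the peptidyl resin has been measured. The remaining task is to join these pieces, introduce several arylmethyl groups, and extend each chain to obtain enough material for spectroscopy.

Place Fmoc on the sulfonyl-bound hydrazide nitrogen before activating the fragment, and use Alloc at the N-terminus. Otherwise, the principal product may contain only the first of the three residues, and no later step can recover the intended series. Alloc is chosen because it withstands both Fmoc removal and alkylation.

The tert-butyl ester is treated with 1.2 equivalents of Fmoc-OSu and 1.4 of sodium carbonate in aqueous dioxane (0 °C for 1 hour, then room temperature for 18). Chromatography and 1.5 hours in 1:1 TFA/dichloromethane furnish the acid. Coupling requires 18 hours in DMF with 1.25 equivalents each of acid, DIC and HOBt. Acetic anhydride capping precedes deprotection with 20% piperidine in DMF (twice, 30 minutes each).

Side chains are then introduced over 18 hours in DMF, using 3 equivalents each of arylmethyl bromide and 40% aqueous tetraethylammonium hydroxide. Palladium-catalyzed Alloc removal and a 0.5% sodium diethyldithiocarbamate wash prepare the chains for extension.

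Because generality beyond one peptide family is unestablished, cleaved samples should be examined by LC-MS after coupling and alkylation.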